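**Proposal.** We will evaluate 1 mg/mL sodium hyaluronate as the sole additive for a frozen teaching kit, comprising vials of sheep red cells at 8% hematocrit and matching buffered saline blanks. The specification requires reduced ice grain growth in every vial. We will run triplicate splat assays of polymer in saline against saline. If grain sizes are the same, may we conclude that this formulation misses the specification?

**Review.** Rejecting an additive on a test that omits part of the product is often unsafe, since the omitted part may bring out its activity. Indeed, hyaluronate can inhibit recrystallization among sheep red cells while appearing inactive in saline, and it may well do so in your cell vials. If you were asking why the cells survive, you would need to assay them with and without it.

However, the specification covers every vial, including the blanks, and your assay represents those directly. No benefit in the cell vials could make up for failure there. Proceed with the two groups as written, annealing for 20 minutes at −8 °C, and reject the formulation if the grains are no smaller.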